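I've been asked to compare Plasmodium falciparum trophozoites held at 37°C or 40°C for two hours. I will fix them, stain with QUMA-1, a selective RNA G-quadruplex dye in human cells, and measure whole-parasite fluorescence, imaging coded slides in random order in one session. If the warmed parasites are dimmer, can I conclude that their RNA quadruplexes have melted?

Lamp drift is the obvious worry, but random ordering keeps it from systematically favouring either group. I'm less comfortable letting one stain name a molecule in an organism far from where it was validated. New surroundings can supply new targets, whose behaviour gets assigned to the familiar one. CD4 does this in rat spleen, where it marks many B cells that a mouse immunologist would count as T cells.

My additional target is DNA. In these fixed parasites, much QUMA-1 fluorescence is nuclear and DNase-sensitive, while only some is RNase-sensitive. Dimming could therefore reflect less DNA staining, which I'd be misreporting as melted RNA.

So no: total intensity exaggerates the RNA contribution, and I need nuclease controls at both temperatures. I'll give stage-matched, permeabilised slides one hour at 37°C with DNase at about 0.12 U/µl, RNases A and T1, or buffer. Then I'll apply 1 µM QUMA-1, with DAPI to confirm digestion. Only a fall in RNase-sensitive, DNase-resistant signal would suggest fewer RNA quadruplexes.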